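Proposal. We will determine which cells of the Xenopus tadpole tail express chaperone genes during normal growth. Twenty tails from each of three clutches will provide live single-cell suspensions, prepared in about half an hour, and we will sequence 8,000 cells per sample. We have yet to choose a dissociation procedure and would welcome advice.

Review. The aim concerns undisturbed cells, but they will be thoroughly disturbed before being read. Cells register such treatment rapidly, including steps that we consider benign. BeHAPe cells, a fragile human line, develop membrane blisters merely on resuspension in fresh medium.

Here, freeing the cells could raise chaperone transcripts, so that the most reactive cell types would be reported as the natural expressers.

Digestion on ice is a reasonable start, but don't validate it by agreement with a warm digest. In zebrafish larvae, ice reduces transcription while still allowing heat shock induction and provoking its own cold response. I suspect the same of tadpoles, and it can be checked. Pilot 10 mM 4-thiouridine in the buffers for 30 minutes, shielded from light, beside an unlabeled digest. Label intact tadpoles for as long, then homogenize them. After iodoacetamide alkylation, induced genes should show abundant T-to-C conversions only in the labeled digest, while naturally short-lived transcripts should show them in the intact animals too.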